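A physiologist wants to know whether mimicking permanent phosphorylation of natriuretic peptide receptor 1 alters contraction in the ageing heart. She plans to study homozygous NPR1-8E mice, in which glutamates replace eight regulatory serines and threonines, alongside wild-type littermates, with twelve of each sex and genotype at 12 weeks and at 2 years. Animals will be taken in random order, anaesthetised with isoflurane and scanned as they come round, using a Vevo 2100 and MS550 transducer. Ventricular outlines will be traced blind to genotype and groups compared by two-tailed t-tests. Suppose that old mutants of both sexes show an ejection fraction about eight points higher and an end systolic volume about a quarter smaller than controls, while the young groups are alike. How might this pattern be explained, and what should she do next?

The two findings are largely one observation. If controls eject 60%, moving to 68% at the same diastolic volume already reduces end systolic volume by a fifth. A reduction of a quarter therefore suggests more complete emptying of a similar or slightly smaller ventricle.

Echo volumes rely on a regularly shaped chamber, and comparisons of function assume a similar physiological state. Old mouse ventricles without infarcts should meet the shape assumption well enough, but waking animals are less steady. Heart rate and sympathetic drive rise as isoflurane clears, which can move ejection fraction by eight points. To explain your pattern, though, mutants would have to be consistently more awake, in both sexes and only when old. Random order cannot exclude that, but the similar young groups make it less likely, and variable recovery should mostly add scatter. You can check heart rates in the stored recordings.

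The more important limit is that ejection fraction depends on load. NPR1 signalling relaxes vessels and promotes salt excretion, so a receptor resistant to inactivation by dephosphorylation could improve emptying without stronger muscle. A substantial pressure difference could account for much of the effect, and it could emerge only as control arteries stiffen with age.

The likeliest reading is a real preservation of systolic function, with sustained cGMP signalling limiting age-related remodelling, afterload or both. Check that controls decline with age while mutants hold steady, test the age-by-genotype interaction directly, and confirm that heart rates and survival are comparable. Then measure blood pressure and obtain pressure–volume loops under steady anaesthesia, followed by cardiac cGMP, fibrosis, myocyte size and isolated myocyte shortening. Greater load-independent contractility would support a myocardial benefit, whereas lower arterial load with unchanged contractility would point to the circulation.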